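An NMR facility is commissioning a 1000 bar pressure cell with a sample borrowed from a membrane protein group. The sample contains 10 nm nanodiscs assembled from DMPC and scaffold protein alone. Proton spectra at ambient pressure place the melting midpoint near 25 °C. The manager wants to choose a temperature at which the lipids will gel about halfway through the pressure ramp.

The usual approach reads the transition from the pure lipid's phase diagram, which can fail when a protein spans the disc. Simulations suggest that such a protein keeps two lipid shells disordered, and gelation can arrive some 600 bar late. These discs contain only lipid and the scaffold at their rim, so the ordinary derivation applies.

Ordered chains occupy less volume than fluid chains, so pressure favors the gel. Their slower motion broadens the acyl-chain signals and lowers the peak heights.

At the midpoint, the two phases have equal free energy. Maintaining that equality requires ΔV dP = ΔS dT, where ΔV and ΔS are the volume and entropy of melting. The boundary thus has slope ΔS/ΔV, roughly 60 bar/°C for DMPC discs between 25 and 35 °C.

Integrating from the ambient melting point gives P ≈ 60(T − 25) bar. Setting P to 500 bar yields about 33 °C. The manager should run there, with no added offset, and read the midpoint from the sigmoidal inflection in acyl-chain intensity.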